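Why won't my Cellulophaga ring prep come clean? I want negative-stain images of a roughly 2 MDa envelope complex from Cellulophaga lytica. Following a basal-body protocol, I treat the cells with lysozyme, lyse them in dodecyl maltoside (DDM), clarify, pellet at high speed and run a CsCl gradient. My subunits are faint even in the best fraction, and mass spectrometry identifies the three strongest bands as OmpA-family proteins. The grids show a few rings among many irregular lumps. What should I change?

Best answer: Most people would add a second gradient, but the lumps will probably follow your rings again. OmpA-like proteins bind peptidoglycan, and lysozyme reaches the wall poorly in intact cells. Surviving fragments seem to tie these proteins into particles that sediment and band with your complex.

Move the digestion to after detergent lysis, when the wall is exposed and can be concentrated. Lyse in 1% DDM, clarify, and spin at about 140,000 × g for 40 minutes. Resuspend that pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme. Incubate for 15 minutes at 37 °C, then repeat the high-speed spin. This spin does the separating, because the freed proteins should stay in the supernatant. Take the new pellet to your gradient.

The evidence for this is qualitative and limited to one species, so split a harvest and try both orders. Look for your subunits becoming the main bands, and confirm their identity by mass spectrometry.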